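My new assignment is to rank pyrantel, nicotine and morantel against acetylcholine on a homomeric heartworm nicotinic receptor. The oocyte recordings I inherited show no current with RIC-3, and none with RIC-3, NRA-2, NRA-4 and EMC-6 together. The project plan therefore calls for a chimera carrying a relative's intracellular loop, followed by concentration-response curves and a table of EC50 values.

Before settling for a chimera's approximate pharmacology, I need to revisit that silent mixture. Helpers that work individually can suppress current together, so all three remain candidates. I will add each separately to receptor plus RIC-3, compare them with the baseline on day three using 100 µM acetylcholine, and confirm the best in fresh oocytes. Any combination must beat that single addition. If the currents support curves, my table can describe the native receptor. Otherwise I will build the chimera and screen its helpers singly too.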